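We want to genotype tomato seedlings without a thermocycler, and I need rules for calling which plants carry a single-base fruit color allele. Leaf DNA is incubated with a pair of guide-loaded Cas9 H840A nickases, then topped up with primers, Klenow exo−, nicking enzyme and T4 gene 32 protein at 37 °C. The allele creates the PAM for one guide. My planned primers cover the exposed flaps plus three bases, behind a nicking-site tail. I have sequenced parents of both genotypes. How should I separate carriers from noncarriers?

Your calls depend on carriers amplifying exponentially, and with these primers both genotypes could look negative. Cas9 seems to remain on its target and halt the polymerase coming from the other side. The first copy therefore lacks the sequence that the second primer's flap segment recognizes. Only your three extra bases could hold that primer on, in a mixture where gene 32 protein destabilizes duplexes. A whole-primer Tm hides this completely.

1. Confirm that the guides lie on opposite strands, 100–250 bp apart, with outward PAMs. Keep the variant at a required PAM base, because mismatches two to five bases into the protospacer discriminate poorly.
2. Retain the 5′ nicking tail and the bases complementary to protospacer positions 16 through 1, with 1 farthest from the PAM. This segment needs little tuning, and a Tm of 40–56 °C is fine.
3. Make the decisive change by continuing each primer past position 1 until the continuation has a nearest-neighbor Tm above 50 °C by itself. That usually means 15–25 bases, with AT-rich flanks needing the most.
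4. Sketch both first copies, ending each at the inner boundary of the other protospacer. Verify that the remaining primer overlap clears 50 °C in both directions.
5. Give Cas9 15 minutes with the DNA, then amplify for 90 minutes. Use each primer at 50 nM and gene 32 protein at 8 µM, four times the basic amount, because the template is genomic.
6. Detect the amplicon's center with capture and reporter peptide nucleic acid probes, so that dimers cannot pass as carriers.
7. Run both parents in replicate, along with a tube lacking Cas9. Set your calling cutoff between the parental signals only if they separate clearly.

The 50 °C figure is a working rule, and the stalling is inferred. If the carrier parent remains weak, try several extension lengths before scoring seedlings.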